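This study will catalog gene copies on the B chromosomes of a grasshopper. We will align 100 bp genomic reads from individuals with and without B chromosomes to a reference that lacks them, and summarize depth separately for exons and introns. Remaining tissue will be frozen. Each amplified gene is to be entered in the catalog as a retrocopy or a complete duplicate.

Short-read excess confined to exons can come from copies that still have introns. As a precaution, we will classify genes using long reads from the same carriers and noncarriers. We will measure intron coverage with NGM-LR and add a splice-aware GMAP pass, since standard alignment can lose true retrocopies.

Carrier excess spanning introns and exons will be classed as intron-containing, excess restricted to directly joined exons as retrocopies, and intron excess plus joins as mixed. All remaining candidates will be cataloged only as having amplified exons.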